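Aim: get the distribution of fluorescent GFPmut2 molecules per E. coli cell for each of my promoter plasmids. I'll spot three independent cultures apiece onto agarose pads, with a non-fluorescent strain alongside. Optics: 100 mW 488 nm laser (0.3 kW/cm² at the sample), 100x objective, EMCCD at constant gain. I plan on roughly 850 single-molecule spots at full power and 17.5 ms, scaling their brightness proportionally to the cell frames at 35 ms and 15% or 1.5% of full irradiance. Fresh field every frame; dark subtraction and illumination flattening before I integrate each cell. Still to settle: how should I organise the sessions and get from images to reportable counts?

If the counts proved wrong despite clean controls, the unseen step would be transferring the calibration between powers. At 0.3 kW/cm², GFP absorbs roughly 150,000 photons per second. With a 3 ns lifetime, excited-state occupancy is about 0.05%, far from saturation. Bleaching and dark states should cost roughly a few percent to a tenth over 17.5 ms, so proportional scaling is reasonable.

Missing dim spots or accepting doublets could also bias the calibration. Sparse, focused spots that bleach in one step, with a histogram peak clear of the detection threshold, should keep this modest.

The plan can therefore proceed. Each session should include one culture of every strain, the non-fluorescent control, dark and flat frames, measured irradiances and a share of the calibration spots. Focus in transmitted light, vary strain order and use 1.5% for strains that approach camera saturation. After image correction, integrate spots and cells with local background subtraction and apertures wide enough to include their blur. One molecule contributes 0.30 times the mean spot intensity at 15% power, and 0.030 times at 1.5%. Subtract size-matched autofluorescence measured at the same setting, then divide by that value. Report each culture's distribution as mature, fluorescent molecules per cell, with the calibration uncertainty and the control's spread as the detection floor.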